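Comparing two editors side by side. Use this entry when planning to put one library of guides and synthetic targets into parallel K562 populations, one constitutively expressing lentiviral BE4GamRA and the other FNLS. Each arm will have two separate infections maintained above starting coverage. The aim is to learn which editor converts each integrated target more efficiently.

Compare the arms using reads pooled over their stable window, around days 10–17.

1. Bank pellets every three or four days, because a single endpoint hides the trend.
2. Track mean editing and replicate correlation, and reject declining late harvests. With either editor, both fall from about three weeks after infection despite maintained coverage.
3. Sum each guide's reads over the stable days within each infection to reduce sampling noise.
4. Recheck agreement between infections, since serial pellets are not independent.
5. Merge replicates within each arm, and compare the editors on those pooled fractions.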